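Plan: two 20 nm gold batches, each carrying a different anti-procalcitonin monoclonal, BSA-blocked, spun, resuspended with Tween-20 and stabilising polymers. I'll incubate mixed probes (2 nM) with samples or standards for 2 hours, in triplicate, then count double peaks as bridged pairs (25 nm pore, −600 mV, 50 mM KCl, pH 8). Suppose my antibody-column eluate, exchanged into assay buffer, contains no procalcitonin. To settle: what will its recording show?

The recording should show mostly single peaks, with a small background of double peaks matching the zero standard. Without procalcitonin, the two antibodies have no shared antigen to bridge them.

Could unlinked probes pass together often enough to mimic a positive? At 2 nM, particles are roughly a micrometre apart, against a sensing region tens of nanometres long. Even at an assumed 50 events per second, each lasting 0.2 ms, only about 1% would overlap. The pore is also too narrow for two particles abreast.

Sticking without antigen should be similarly minor. BSA covers exposed gold, Tween-20 and the polymers hinder contact, and at pH 8 in modest salt the negatively charged probes repel each other. Any few pairs formed during conjugation or spinning will be present equally in the standards, and buffer exchange removes the elution conditions that might otherwise cause clumping.

The triplicates should therefore fall within the scatter of the blank, and the eluate should be reported as having no detectable procalcitonin.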